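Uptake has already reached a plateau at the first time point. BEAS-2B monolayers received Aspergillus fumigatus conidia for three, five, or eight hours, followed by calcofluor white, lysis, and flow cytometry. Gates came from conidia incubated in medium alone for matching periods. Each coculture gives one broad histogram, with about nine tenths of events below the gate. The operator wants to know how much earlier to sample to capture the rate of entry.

The broad histogram is the warning, because it shows no separate inside and outside populations. Epithelial cells can leave external conidia weakly stained, so a gate drawn on medium-only conidia can create a plateau before entry has begun. Earlier sampling will not repair that gate.

Repeat the time course by imaging, with prelabeled conidia and unchanged serum levels. Fix at each time, outline the membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes), and take full-depth confocal z-stacks. Accept only conidia that are completely within the cell in orthogonal views. Classify 100–200 cell-associated conidia per well in triplicate wells, across three independent experiments. Percent uptake is 100 × internal / (internal + surface-bound).

Expect that the true value could be several times lower, and near zero at three hours. That expectation rests on limited evidence and may not hold for your line. Check by adding calcofluor to a live coculture of unlabeled conidia and imaging it. If plainly external conidia are dim, discard the flow estimates.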